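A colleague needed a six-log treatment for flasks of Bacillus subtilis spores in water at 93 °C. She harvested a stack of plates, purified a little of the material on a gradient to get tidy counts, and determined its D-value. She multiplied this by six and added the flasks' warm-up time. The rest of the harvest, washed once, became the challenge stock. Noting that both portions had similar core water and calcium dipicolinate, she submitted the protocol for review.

Measure the kill time on the once-washed stock that will actually go into the flasks. Such spores resist wet heat better than their purified counterparts, most markedly when they come from plates. Her core measurements cannot show equivalence, and adding a germination assay would not do so either. Purely as arithmetic, if the true D-value were 1.5 times hers, the planned six logs would become four. That ratio is no correction factor, and none is established.

The revision should first describe the stock, including plate growth, washing and any sonication, gradient or preheating. She should examine it under the microscope for debris, clumps, vegetative cells and germinated spores, then pellet a sample at an OD600 of 50 and read supernatant protein at 280 nm. About 0.3–0.8 mg/mL is typical of crude material, 0.1–0.2 of repeatedly washed material and less than 0.01 of gradient-purified material. This records cleanliness without predicting resistance.

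Since she uses both grades, she should prepare each from at least two separate harvests, with the same spore counts, cold storage and preheating. She should then sample them over time in water at 93 °C and graph log10(N/N0), the log fraction surviving. The required time is where the curve crosses −6. Taking D = −1/slope and multiplying by six is acceptable only if there is no bend on the way.

The slowest relevant preparation sets the hold, with warm-up time and a batch margin added. A final run must place that preparation at the load's coldest point, in numbers sufficient to show a millionfold drop. Any later change in cleanup calls for fresh curves.

Her own paired curves matter because the effect has had little replication. Protection by debris or protein is unproven, and preheating may contribute. She should neither assume that dispersing clumps cures it nor extend her findings to autoclave temperatures.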